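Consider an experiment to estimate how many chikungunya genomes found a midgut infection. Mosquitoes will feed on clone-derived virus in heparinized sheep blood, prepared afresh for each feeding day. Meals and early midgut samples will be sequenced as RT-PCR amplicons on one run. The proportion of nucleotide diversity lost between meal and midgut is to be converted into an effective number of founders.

Before estimating anything, compare all twelve substitution types across the meals and midguts. The need follows from how reads become a founder number.

Diversity at a site is one minus the sum of the squared base frequencies, and nucleotide diversity averages this over sites. Let B be its value in the meal and M its mean in midguts. Drawing N founders at random, and ignoring later mutation, selection and drift, gives an expected M = B(1 − 1/N). Hence N = 1/(1 − M/B).

An extra call at small frequency f adds about 2f to its site's diversity, and these additions accumulate across the genome. In this system, a meal batch can carry enough extra low-frequency G>U calls to raise B three- to fourfold, even without acoustic shearing.

Suppose B is multiplied by k while M is unchanged. The estimate becomes 1/[1 − (1 − 1/N)/k]. With k = 3, it cannot exceed 1.5, however large N really is. Accepting the meal unchecked would make a wide bottleneck look extremely narrow.

A total cannot reveal this, but the excess falls mainly in one substitution type, so splitting the calls exposes it.

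1. Subsample all meals and midguts to matched depth.
2. For each type, divide the reads supporting its minority calls by total coverage at sites with the starting base.
3. If G>U is similarly low everywhere, calculate N from unfiltered data. If it stands out in a meal, distrust that B.
4. Although replacement is not a proven cure, try an unaffected meal from the same stock, or stock that passes this comparison.
5. Lacking either, try removing G>U calls in the affected frequency range from both B and M, at the cost of real variants there.

In that last case, report diversity and N both ways, and describe the bottleneck as narrow only if both estimates support it.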